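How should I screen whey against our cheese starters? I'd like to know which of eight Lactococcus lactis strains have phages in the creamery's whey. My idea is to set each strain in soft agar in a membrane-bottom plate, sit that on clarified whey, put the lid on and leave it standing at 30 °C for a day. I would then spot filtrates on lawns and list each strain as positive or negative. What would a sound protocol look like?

A quick list from that setup could mark a strain negative even though the whey contains a phage for it. With lambda on E. coli overnight at 37 °C, soft-agar wells under a loose lid yield nothing, while wells under adhesive PCR film yield phage. Broth works with both covers but gives higher titres under film.

Make film your starting choice. For Lactococcus in an unshaken plate at 30 °C, the lid problem is a risk to check, so run this before the whey:

1. Choose a starter for which you have a known phage, and fill a reservoir with that phage at 10^6 PFU/mL.
2. Pull the underdrain off a filter plate. On each half, load replicate wells of the starter in broth, the starter in 0.5% agar, and medium without cells. Note the volumes.
3. Cover one half with Microseal B adhesive PCR film. Leave the other under the loose lid.
4. Rest the membranes on the reservoir and incubate just as you intend to for the screen, without shaking.
5. Measure how much broth remains. Mix the agar wells with phage buffer, then filter and titre every well separately.

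Read the cell-free wells first. Diffusion alone can bring them to the reservoir's titre, so a starter well shows enrichment only if it exceeds them. If the sealed cell-free wells contain no phage, sort out membrane contact, passage through the membrane or phage survival before going on.

Next compare covers, allowing for lost volume, since a shrunken well can be more concentrated without holding more phage. Higher titres under film mean you should seal. Equal or better enrichment under the lid supports a lid for that phage, strain, medium and incubation.

Unless you get that support, screen the whey under film, and redo any lidded negatives that way before adding them to your list.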